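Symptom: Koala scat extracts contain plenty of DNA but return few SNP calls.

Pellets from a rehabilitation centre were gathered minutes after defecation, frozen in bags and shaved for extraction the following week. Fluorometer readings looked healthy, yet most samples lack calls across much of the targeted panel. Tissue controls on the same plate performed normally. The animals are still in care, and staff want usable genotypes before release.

Such gaps can arise when shaving frozen pellets recovers too little usable host DNA, while microbial and dietary DNA keep concentration readings high.

Collect again, washing the surface cells off before freezing. Put one firm pellet, under two hours old, into the kit's starting volume of lysis buffer and shake without breaking it. Soaking is insufficient. Take the pellet out, freeze the wash promptly at −20°C and extract only that liquid within a month. Confirm the fix by dividing uncalled loci by panel loci and comparing with your tissue controls.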